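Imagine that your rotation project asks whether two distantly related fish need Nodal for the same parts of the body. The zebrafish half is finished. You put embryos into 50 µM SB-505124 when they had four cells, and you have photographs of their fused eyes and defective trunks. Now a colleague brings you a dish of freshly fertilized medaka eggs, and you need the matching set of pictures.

Your first job is to wait. Dosing during cleavage feels thorough, yet in medaka it makes embryos fall apart, for reasons nobody knows. Give them about six to eight hours at 28 °C, confirm under the microscope that they are blastulae, and only then add the drug, before they gastrulate. Use just 7.5 µM, continuously, even with that tough chorion. You should get whole embryos that lack somites, have badly malformed nervous systems and are often cyclopic. This recipe has had little independent testing, so compare survival with siblings given solvent alone.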